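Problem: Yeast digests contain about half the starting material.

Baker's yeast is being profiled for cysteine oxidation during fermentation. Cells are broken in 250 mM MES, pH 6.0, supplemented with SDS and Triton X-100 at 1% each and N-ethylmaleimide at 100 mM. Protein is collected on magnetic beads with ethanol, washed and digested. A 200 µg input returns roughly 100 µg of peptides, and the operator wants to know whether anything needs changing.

Keep the buffer at pH 6.0, and measure what remains in the binding supernatant before altering anything. A working SP3 bead cleanup can return half its input as peptides, since washes, digestion and elution all take a share.

Blaming acidity or repulsion between SDS and the carboxylate surface is tempting, but capture from this buffer is typically about 90% or higher, and N-ethylmaleimide is tolerated. Raising the pH is unlikely to help and weakens your protection against artificial oxidation.

Quantify the supernatant against standards made in matching detergent and ethanol. Multiply concentration by volume and divide by protein input. If the result is within or below 10–20%, binding is adequate. Just make sure that a second elution is pooled with the first.

If it is much higher, rule out assay background. Then confirm that each 200 µl sample received 40 µl of beads at 50 µg/µl and 400 µl of absolute ethanol, and that its DNA was sheared. These expectations derive from albumin and mammalian material, so this measurement is also your validation for yeast.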